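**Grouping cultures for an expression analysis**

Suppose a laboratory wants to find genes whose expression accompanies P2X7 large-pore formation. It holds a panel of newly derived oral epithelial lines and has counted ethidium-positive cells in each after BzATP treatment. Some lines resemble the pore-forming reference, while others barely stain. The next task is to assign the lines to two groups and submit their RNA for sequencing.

An expression analysis depends on its group labels, and ethidium counts cannot supply these labels alone. The canonical pore conducts cations as large as roughly 900 Da. Ethidium lies well below that limit and can cross more selective pathways, so a line may equal the reference in staining while lacking a detectable large pore. Including it among the pore formers would blur the differences being sought.

The decisive measure is to add a larger dye. Prepare parallel wells of every line and the reference for ethidium bromide and TO-PRO-3, whose salts weigh 394 and 671 Da. Each pairing needs vehicle, agonist, and agonist with a selective antagonist. Establish that the receptor responds by showing a calcium rise that requires external calcium and is reduced by the antagonist.

Holding pH steady at 37°C, acquire images every few seconds for 20 minutes or longer. Use excitation and emission wavelengths of 543 and 605 nm for ethidium, and 633 and 661 nm for TO-PRO-3. Disregard shedding cells. For each dye, calculate:

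threshold = vehicle mean + 3 × vehicle standard deviation

Tabulate the percentage above threshold and the time of first uptake, since equal totals can follow very different delays. Note any blebbing, and measure caspase-3 activation and viability about 20 hours later.

Assign a line to the pore-forming group only when both dyes show antagonist-sensitive entry. If the reference excludes TO-PRO-3, postpone all assignments and troubleshoot. Lines admitting ethidium alone belong in a third group, once longer or stronger stimulation has been tried. Examine these for truncated receptors by splice-junction PCR and an antibody recognizing a region outside the C-terminus, and retest them after differentiation, which may change their permeability.

The ethidium-only pattern has limited documentation, and truncation is not a proven cause. The assay identifies neither ethidium's route nor a precise size limit, as the dyes also carry different charges.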